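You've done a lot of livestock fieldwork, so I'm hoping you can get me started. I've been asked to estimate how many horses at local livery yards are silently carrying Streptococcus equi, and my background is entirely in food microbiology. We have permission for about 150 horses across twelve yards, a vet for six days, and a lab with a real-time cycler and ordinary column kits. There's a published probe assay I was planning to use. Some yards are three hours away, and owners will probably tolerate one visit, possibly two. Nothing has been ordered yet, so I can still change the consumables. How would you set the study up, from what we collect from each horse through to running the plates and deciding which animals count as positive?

I would use guttural pouch lavage, since carriers shed intermittently and single swabs miss many. Six days allows one visit, but 25 endoscopies daily is unrealistic, so randomly select about 60 to 70 horses across all yards. Flush each pouch with about 50 ml saline, pool per horse, and disinfect the scope between animals. If you need all 150, use nasopharyngeal washes and report a minimum prevalence.

Transport samples chilled, pellet them, and digest with lysozyme before column extraction. Run duplicates with an internal control, extraction blanks, scope rinses and standards, checking that your assay excludes S. zooepidemicus. Mucus-rich samples can remain inhibitory after columns, hiding carriers. Yours may not, so run early batches, including negatives, neat and at 1:10. Drop the dilution if it rescues nothing and delays the internal control by the expected 3.3 cycles.

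Count clinically healthy horses as positive when both wells amplify at either dilution, retesting discordant or inhibited samples. Culture positives, since PCR also detects dead bacteria, and adjust confidence intervals for yard clustering.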